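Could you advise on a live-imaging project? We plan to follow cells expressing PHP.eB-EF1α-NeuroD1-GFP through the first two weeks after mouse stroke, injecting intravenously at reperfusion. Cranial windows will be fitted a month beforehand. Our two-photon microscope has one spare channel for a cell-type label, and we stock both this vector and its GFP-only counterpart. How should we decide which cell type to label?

Inflammation from window surgery would be most people's concern, but a month normally lets it settle.

I would look harder at the two stocks, because it is tempting to scout with the plain version and then work with the active one. Scouting transfers only if neither the payload nor the condition of the tissue affects which cells light up, and a shared delivery vehicle guarantees neither.

In your system both matter, for reasons still unknown. GFP alone labels few endothelial cells in healthy brain, but after stroke they make up about half of the labeled cells. With NeuroD1, expect only around 1% by day 7. Scouting with GFP in stroke mice could commit your spare channel to vessels when most of your green cells will be neurons.

A reporter can mispredict a therapy despite an identical capsid and promoter, so choose from a histological pilot of NeuroD1-GFP itself. Use stroke mice with windows, at your intended dose, route and injection time. Take brains on days 3, 7 and 14, and co-stain GFP with NeuroD1, NeuN, CD31, GFAP, Iba1 and Olig2. Count within the region your window exposes, and label the type that dominates on the days you most need to image.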